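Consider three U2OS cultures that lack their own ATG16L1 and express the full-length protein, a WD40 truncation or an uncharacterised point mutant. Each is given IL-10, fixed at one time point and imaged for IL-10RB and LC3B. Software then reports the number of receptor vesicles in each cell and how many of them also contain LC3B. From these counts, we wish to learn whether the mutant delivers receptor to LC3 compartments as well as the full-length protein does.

One would first compare the counts directly. However, if vesicles arrive at rate r and remain for time t, the observed overlap is approximately r × t + b, where b is chance overlap. Two genotypes therefore differ by about (r₁ − r₂) × t. For IL-10RB, t is probably tiny, so the difference vanishes into noise. Lengthen t by giving bafilomycin A1 beforehand, initially 75–100 nM for one to two hours, and throughout stimulation. Although it blocks certain other WD40-dependent processes, it leaves this delivery visible. This model is approximate, so confirm that full-length and truncated controls separate before interpreting the mutant.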